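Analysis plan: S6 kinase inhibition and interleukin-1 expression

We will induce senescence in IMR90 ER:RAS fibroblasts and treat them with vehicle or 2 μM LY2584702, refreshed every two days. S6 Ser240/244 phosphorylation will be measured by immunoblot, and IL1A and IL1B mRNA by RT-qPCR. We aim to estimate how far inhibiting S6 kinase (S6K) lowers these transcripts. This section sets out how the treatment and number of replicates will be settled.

A quick reading of a blank phospho-S6 lane would promise a large cytokine reduction and lead us to use too few replicates. In these cells, this regimen suppresses phospho-S6 yet lowers IL1A and IL1B only slightly, less than S6K knockdown or mTOR inhibition does. Replication will therefore be based on a pilot that measures the transcripts themselves.

1. We will run five arms on a matched schedule: vehicle, LY2584702, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1. The last two are positive controls for cytokine suppression, although Torin1 inhibits mTOR and cannot identify an effect as specific to S6K.
2. We will read phospho-S6, IL1A and IL1B on the same day, comparing each compound with vehicle and the knockdown with scrambled siRNA.
3. If phospho-S6 persists under LY2584702, we will correct the dosing first.
4. If the positive controls leave cytokines unchanged, we will troubleshoot them before assessing the drug.
5. If drug and knockdown both clearly reduce cytokines, the pilot's drug effect will set the sample size. If the drug lowers phospho-S6 but only knockdown clearly reduces cytokines, we will assume a small inhibitor effect.

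Why would an active drug do so little to these transcripts? The cause has not been worked out. LY2584702 spares 4EBP1 phosphorylation, which might account for its falling short of Torin1. Its shortfall against knockdown could come from residual S6K activity on other substrates, treatment timing or incomplete inhibition between refreshes.

Our choice does not require that answer. If the inhibitor effect is small and stronger suppression through S6K becomes necessary, we will use combined knockdown. For the present aim of estimating the drug's effect, we will retain LY2584702 and power for a slight reduction, using the mean and variability from its own pilot arm.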